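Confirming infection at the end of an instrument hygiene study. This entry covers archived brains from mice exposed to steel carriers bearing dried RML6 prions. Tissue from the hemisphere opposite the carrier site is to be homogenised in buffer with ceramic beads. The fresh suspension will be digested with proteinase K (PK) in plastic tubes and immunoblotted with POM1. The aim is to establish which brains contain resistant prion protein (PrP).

Resistant PrP can keep its undigested size when homogenate has been dried onto steel and PK is applied to that surface. Here the sample is fresh brain suspension. The carrier belongs only to the animal's history, so use the conventional size criterion.

1. Divide each homogenate into portions with and without PK, under normal prion containment. The undigested portion marks the starting band positions.
2. Include known infected and uninfected homogenates, because they show whether the digestion worked in this run.
3. Digest by the standard suspension protocol and load each pair side by side, which makes a size difference easy to see.
4. Confirm that the uninfected signal disappears and the infected control drops by roughly 6–8 kDa. PK destroys normal PrP but only trims the resistant form.
5. If either control fails, adjust the digestion and repeat. Full-sized bands in such a run may simply be undigested normal protein.
6. Once both controls pass, record brains showing the shifted core as positive for resistant PrP.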